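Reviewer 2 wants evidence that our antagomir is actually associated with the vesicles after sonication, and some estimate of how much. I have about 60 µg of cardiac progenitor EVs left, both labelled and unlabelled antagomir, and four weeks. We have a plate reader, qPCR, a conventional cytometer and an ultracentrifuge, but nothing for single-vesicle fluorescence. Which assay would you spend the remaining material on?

I'd spend it on a small iodixanol flotation gradient with the labelled antagomir, read on the plate reader. Vesicles float while free and aggregated oligo stay low, so one assay gives both association and amount. Pelleting alone cannot separate those possibilities.

First check your detection limit with a dilution series of antagomir, and rehearse without vesicles. Then run:

- Three independent sonications of about 12 µg EVs each.
- An unsonicated mixture with 12 µg, to measure passive binding.
- Antagomir sonicated alone, to reveal aggregates.

That leaves 12 µg in reserve. Bottom-load each sample in 40% iodixanol, overlay with 30%, 10% and buffer, and spin at about 100,000 g for 16 hours in a swinging-bucket rotor. Collect around ten fractions, expecting vesicles near the 10/30% interface, and confirm this by CD63 or CD81 dot blot or bead capture. Don't pellet the samples before or after the gradient, since one spin can lose most of the signal from so little material. Check vesicle recovery against input on one replicate before committing the rest.

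Read fluorescence after adding 0.5% Triton X-100, against standards in matching detergent and iodixanol. Report percentage of input, pmol per µg of starting EV protein and total recovery.

If the signal is too weak, capture the unspun mixture on anti-CD63 beads for cytometry, with an antagomir-only control, though that is only semiquantitative. Antagomirs often amplify poorly and resist nucleases, so qPCR and protection assays are weaker choices. Describe the result as "EV-associated", particularly if yours carries cholesterol, which binds membranes without sonication.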